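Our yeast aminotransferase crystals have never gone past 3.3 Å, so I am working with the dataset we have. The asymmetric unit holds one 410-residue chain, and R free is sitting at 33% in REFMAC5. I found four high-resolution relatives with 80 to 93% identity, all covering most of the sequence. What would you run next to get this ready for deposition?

Refine without hydrogens, with automatic weighting, and in two separate stages.

Write MAKE HYDROGEN NO into every job. It is natural to assume riding atoms can do no harm, since they are not refined independently. At your resolution, however, expect them to lift R free by around half a percentage point. This is not established for other programs or newer versions, and it says nothing about clashscore, so compare runs with and without them if clashes persist. Resist fixing the matrix weight, which usually does worse too.

1. Rank your relatives by global plus local r.m.s.d. to your model, and make ProSMART restraints from the closest.
2. Run 40 cycles with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2, leaving jelly-body off.
3. Give that output 20 jelly-body cycles at sigma 0.01, without external restraints, so it relaxes towards your observations.
4. Repeat with other sets of relatives, including the most different, and compare R free and MolProbity percentiles.

Hope for a drop of two or three points. Confirm that Ramachandran statistics improve, and rebuild where difference density demands it.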